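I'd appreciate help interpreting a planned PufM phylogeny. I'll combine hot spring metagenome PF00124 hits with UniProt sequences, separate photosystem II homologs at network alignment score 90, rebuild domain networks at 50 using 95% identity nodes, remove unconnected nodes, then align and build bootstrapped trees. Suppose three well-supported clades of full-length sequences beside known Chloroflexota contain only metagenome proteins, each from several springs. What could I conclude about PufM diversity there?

Removing unconnected nodes could discard very divergent full-length proteins along with fragments. However, an alignment score of 50 is fairly permissive for a roughly 300-residue domain, so a real PufM would have to be unusually distant from everything else to be lost. Such losses would make you undercount diversity, but would not create your three clades.

PF00124 also includes PufL, and Roseiflexus carries fused L and M subunits, so subunit identity matters. L and M separate deeply in a tree, though, and placement beside the M domains of your Chloroflexota references would settle that. Assembly artefacts are an unlikely explanation, since similar full-length chimeras would have to arise repeatedly in different springs.

You could reasonably conclude that these springs hold at least three recurring PufM lineages, related to those of known Chloroflexota and unrepresented in your UniProt set. The references therefore undersample the PufM diversity there. Describe them as Chloroflexota-related protein lineages, because photosynthesis genes can move horizontally, and naming their hosts or claiming new taxa would need genomic context.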